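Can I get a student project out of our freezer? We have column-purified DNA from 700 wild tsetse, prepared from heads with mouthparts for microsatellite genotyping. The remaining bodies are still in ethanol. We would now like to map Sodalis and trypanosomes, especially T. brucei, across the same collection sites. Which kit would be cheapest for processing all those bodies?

Most people would extract the bodies, but abdomens can test positive for up to eight days after a fly merely swallows trypanosomes, which inflates prevalence. Heads reportedly clear within 24 hours.

Screen the DNA you already own, using ITS1 PCR for trypanosomes and the haemolysin gene for Sodalis. Head-plus-proboscis extracts reveal the symbiont, T. vivax, T. congolense and considerably more T. brucei than salivary gland dissections would lead you to expect. Label your map as head positivity, since infections restricted to the midgut escape it. The clearance evidence is preliminary, so spend any spare money comparing a few dozen matched abdomens.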